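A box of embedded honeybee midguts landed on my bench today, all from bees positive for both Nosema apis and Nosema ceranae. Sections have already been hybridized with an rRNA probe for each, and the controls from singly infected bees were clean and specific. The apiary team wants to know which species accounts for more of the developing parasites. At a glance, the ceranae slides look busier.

A quick ratio could name ceranae the winner merely because the apis probe misses parasites, which clean controls do not rule out. For each bee, I'll stain an adjacent section with a probe covering the whole genus and count equivalent areas. Then I'll compare its density, G, with the summed species densities, A + B. Any gap beyond the scatter between repeat genus sections goes into my report as unassigned, calculated as 1 − (A + B)/G. Where there is a gap, ceranae predominates only if its own density clearly exceeds half of G.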